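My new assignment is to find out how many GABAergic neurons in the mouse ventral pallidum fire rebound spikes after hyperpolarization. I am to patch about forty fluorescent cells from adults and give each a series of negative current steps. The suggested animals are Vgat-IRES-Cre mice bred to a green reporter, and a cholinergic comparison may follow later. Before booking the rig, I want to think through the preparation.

Green won't guarantee the right cell, since this cross can also label most local cholinergic neurons. Injecting Cre-dependent AAV into adults leaves nearly all of them dark. Only one reporter in a pair of regions backs this, but I'll act on it. The later ChAT-Cre work can use breeding or injection, which are usually similarly specific.

Given the variation between labs, I'll check our tissue with ChAT antibody, expecting few double-labeled cells. I'll request driver-only mice, inject at eight weeks, and patch at twelve once the stain agrees.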